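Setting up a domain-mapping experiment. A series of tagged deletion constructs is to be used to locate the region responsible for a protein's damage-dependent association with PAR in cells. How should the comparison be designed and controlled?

Compare PAR co-immunoprecipitation at matched bait levels, ideally in knockout cells so that endogenous protein cannot bridge the interaction.

1. Cut at predicted domain boundaries, keep the tag position constant and confirm nuclear localisation, adding an NLS where needed.
2. Run full-length and tag-only controls alongside, all with and without damage (try 1 mM peroxide for 10 minutes). Include a 10 µM olaparib pretreatment control.
3. Check input PAR for every construct. Overexpressing an oxidative stress regulator such as CHD6 can suppress PAR production, mimicking lost binding. If inputs differ, capture the constructs from extracts on biotin-PAR beads, with biotin-only and known-binder controls, and blot for the tag.
4. Lyse cold with PARP and PARG inhibitors. Test ethidium bromide for DNA bridging.
5. Normalise recovered PAR to recovered bait across three experiments.

Deletions can misfold, so confirm that the region is sufficient alone, then make point mutants. Laser recruitment helps with poorly soluble constructs, while direct binding requires purified fragments and PAR.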